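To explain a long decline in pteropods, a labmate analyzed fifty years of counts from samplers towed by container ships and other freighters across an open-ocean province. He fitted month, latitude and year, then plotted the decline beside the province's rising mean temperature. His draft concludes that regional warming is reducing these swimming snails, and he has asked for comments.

Verify that the towed waters warmed before keeping that conclusion. Using one gridded product, fit temperature = month effect + a × centered latitude + b × year + error twice: to sampled cells and months, weighted like the pteropod counts, and to the entire provincial grid. Compare the year slopes and intervals. Open-ocean sampling bias can outweigh warming despite those covariates, possibly because routes shift in longitude, so your samples may even have cooled. If the slopes stay apart, report a decline along the routes and leave its cause open.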